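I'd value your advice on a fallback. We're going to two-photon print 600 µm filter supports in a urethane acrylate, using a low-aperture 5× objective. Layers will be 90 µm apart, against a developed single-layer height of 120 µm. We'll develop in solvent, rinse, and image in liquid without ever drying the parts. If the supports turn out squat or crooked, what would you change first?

Capillary collapse is the usual suspect for crooked microstructures, but yours will never pass through a drying step.

I would look at the assumption that layers which intersect must also fuse. A cured shape can extend well beyond its strong region, leaving seams that look closed but shrink or open in a developer.

Your lens makes long voxels, and neighbouring layers share only their outer quarters. If those are lightly crosslinked, the supports will lose height, and you might spend days increasing the dose. For methacrylated lactide-caprolactone at 4×, neither higher power nor slower writing cures this, and the spacing must fall to about a fifth of the single-layer estimate. Weak voxel margins are the probable reason. Whether your acrylate behaves likewise needs testing.

Change the spacing first, keeping an exposure that single layers survive. Make 600 µm test blocks at 10 µm increments from 10 to 90 µm, with your usual hatching and substrate, and develop them normally. In side view, a spacing problem should show as recovery of shape and height at the tighter settings, while intact but overtall blocks suggest overcuring. Adopt the widest dependable spacing, then test faster scans to win back the time.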